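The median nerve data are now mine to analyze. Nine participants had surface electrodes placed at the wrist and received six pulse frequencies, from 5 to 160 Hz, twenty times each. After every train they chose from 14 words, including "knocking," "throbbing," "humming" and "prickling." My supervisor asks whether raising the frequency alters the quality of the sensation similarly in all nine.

Suppose "knocking" gives way to "humming" for one participant just where "throbbing" gives way to "prickling" for another. Matching their words would miss that common transition, with or without baseline subtraction, since different columns carry it. So I should compare frequencies within each participant first. From felt trials, I'll get word proportions p and calculate d(a,b) = √Σ(pₐ − pᵦ)², summing over words, for all 15 frequency pairs. Then I'll average Pearson's r between participants' distance lists. A high mean would support shared transitions without proving identical sensations.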